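Look at Bacillus subtilis half an hour after adding mycophenolic acid, and you might decide that it mounts no stress response. That is long enough for another energy-depleting compound, CCCP. But this response takes hours, probably because the drug acts indirectly, by draining guanine nucleotides. Borrow your timetable from something fast, and something slow will look absent.

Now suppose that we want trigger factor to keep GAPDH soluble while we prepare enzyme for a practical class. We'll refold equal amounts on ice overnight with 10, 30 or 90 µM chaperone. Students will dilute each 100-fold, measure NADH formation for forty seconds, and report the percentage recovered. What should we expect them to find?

Where did forty seconds come from? It suits native enzyme, just as half an hour suits CCCP, and it gives a late starter no chance to register. Our late starters are the chaperone-rich samples. Even diluted, the top one contains 0.9 µM trigger factor, enough to keep recapturing subunits before they join up. Expect the class to underestimate that sample most, and perhaps to declare it unfolded.

What the bacteria can't tell you is that these bound subunits can already be nearly native. The lag is a wait for assembly, and it can exceed ten minutes. So try the 90 µM sample beforehand for 30–60 minutes, with ample substrate. Have the students record until the slope stops rising, and calculate recovery from each trace's steepest straight stretch, relative to equal native enzyme, with blanks subtracted.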